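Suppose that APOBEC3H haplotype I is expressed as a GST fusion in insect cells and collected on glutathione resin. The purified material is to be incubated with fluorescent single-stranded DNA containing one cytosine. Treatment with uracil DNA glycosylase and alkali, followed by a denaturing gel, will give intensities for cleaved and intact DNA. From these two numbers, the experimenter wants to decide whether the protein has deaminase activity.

Each cleaved strand records one deamination, provided that the workup is complete. With background-subtracted intensities P and S for product and substrate, the fraction converted is F = P/(P + S).

At low conversion, F is roughly proportional to k × E × a × t, where k is intrinsic activity, E is enzyme amount, a is the share still functional, and t is time. A stained gel measures only E. Hence an undetectable F says little about k unless a is appreciable.

For this fusion, elution can push a below detection, and storage on resin at 4°C also lowers it. It follows that both should be omitted. Wash the beads, immediately mix 18 µL of 50% slurry with 2 µL of 1 µM DNA, keep them suspended for two hours at 37°C, and process the supernatant. Product should vanish with the E56A mutant or without glycosylase.

The fall in a is unexplained and known for just this construct, so test it by comparing beads and eluate at equal E. The bead result can establish activity, but is poorly suited to yielding kinetic constants.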